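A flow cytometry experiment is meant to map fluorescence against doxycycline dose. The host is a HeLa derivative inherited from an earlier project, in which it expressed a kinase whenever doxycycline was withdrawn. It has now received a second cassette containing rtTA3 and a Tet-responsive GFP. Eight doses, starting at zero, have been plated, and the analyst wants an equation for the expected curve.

Check the host for the Tet-Off activator tTA, and include it in the model. Expression on drug withdrawal suggests that it is present.

Both tTA and rtTA3 bind the GFP promoter's operators. Let p(d) and q(d) be their occupancies at dose d, A and B their outputs at full occupancy, and L the leak. Approximately, background-subtracted fluorescence is

F(d) = L + A·p(d) + B·q(d).

Without tTA, p is zero, so maximal induction approaches (L + B)/L, commonly 10- to 100-fold. With ample tTA, p starts near one and falls as q rises. The endpoint ratio becomes (L + B)/(L + A), or roughly B/A. Comparable activators therefore give bright cells at both ends and a ratio near one. Tetracycline-free serum leaves A intact. The same reasoning covers HGrC1, which acquired tTA during immortalization.

This prediction is mechanistic, so measure the curve and compare unnormalized zero-dose fluorescence with GFP-negative cells. Give the original host a Tet-responsive reporter lacking rtTA. If doxycycline suppresses a strong signal, move the titration to a tTA-free host.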